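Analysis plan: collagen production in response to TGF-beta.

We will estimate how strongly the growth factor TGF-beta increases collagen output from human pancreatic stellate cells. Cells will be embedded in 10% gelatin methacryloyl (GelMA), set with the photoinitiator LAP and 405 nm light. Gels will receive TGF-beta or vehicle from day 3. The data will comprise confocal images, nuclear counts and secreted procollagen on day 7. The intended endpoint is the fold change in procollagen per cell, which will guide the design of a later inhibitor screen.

The endpoint requires cells that come through embedding able to respond. LAP and 405 nm light together arrest and kill human pancreatic stellate cells at the doses that set GelMA. Nuclear counts would then include dead cells, and a weak response from injured cells could be mistaken for quiescence. Both treatment arms will therefore receive the antioxidant N-acetylcysteine (NAC) before embedding.

1. We will prepare 1 M NAC in water (163 mg/mL), brought to pH 7 with sodium hydroxide.
2. Attached cells will spend two hours at 37 °C in medium containing 5 mM NAC.
3. They will be washed three times with phosphate-buffered saline, detached and pelleted.
4. Pellets will be resuspended at one million cells/mL in complete medium with 10% GelMA and 0.1 mg/mL LAP.
5. Gels will be cured promptly for 120 seconds at 5.5 mW/cm² and transferred to ordinary medium.

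Pretreated cells survive better and form branching networks within a week, but some still die. Spare gels from each arm will be stained for live and dead cells on days 1 and 7, alongside gels made without NAC. We will also record cell number and shape, since an injured cell can remain alive without multiplying.

If cultures are poor regardless of pretreatment, we will test gel-free cells with LAP, light, both or neither. Harm confined to the combination will prompt a trial of earlier washing or gentler curing, followed by repeat staining. Normal survival and growth throughout will direct us to the gel or our handling.

For each arm, procollagen released over the final 24 hours will be divided by the day 7 live count. The endpoint is the TGF-beta value divided by the vehicle value. Because the benefit of NAC is established only through one week, sampling will end there. We will proceed to the screen once pretreated cultures grow, spread and show a reproducible collagen response.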